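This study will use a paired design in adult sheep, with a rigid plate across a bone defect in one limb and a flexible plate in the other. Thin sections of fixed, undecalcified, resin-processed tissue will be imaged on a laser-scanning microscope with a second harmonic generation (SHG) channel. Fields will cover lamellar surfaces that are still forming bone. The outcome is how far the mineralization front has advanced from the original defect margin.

Surfaces still forming bone carry osteoid, whose deep layer generates SHG despite having few fibrils. Tracing the signal's edge would put the front roughly 8 µm too far out, and following the brightest band is unreliable because osteoid can outshine bone.

**Initial check.** A few sections from each plate type will undergo SHG and then backscattered electron imaging. Images of the same section will be registered on internal landmarks, because high-energy backscatter does not show the osteoid surface. We will measure any SHG extension beyond the mineral.

**Intensity.** We will calculate (osteoid − background)/(bone − background) from unsaturated regions of equivalent lamellar orientation, omitting the approximately 10 µm mineral gradient.

**Reporting.** Given a ratio above one, we can safely write, "Deep osteoid was brighter than adjacent bone, and its signal probably arises from ordered collagen molecules." Writing "Mineral suppressed the bone signal" would go too far, as collagen arrangement could also account for the contrast.

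**Decision.** If SHG extends beyond mineral, our first approach will be to trace fronts in both limbs from registered mineral maps.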